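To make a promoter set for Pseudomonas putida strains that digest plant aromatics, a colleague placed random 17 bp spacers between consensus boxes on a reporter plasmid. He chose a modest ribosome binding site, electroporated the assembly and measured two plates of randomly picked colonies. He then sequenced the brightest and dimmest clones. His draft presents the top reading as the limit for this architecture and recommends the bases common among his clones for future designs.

Both claims assume that the colonies represent the DNA he assembled. Random picking does not ensure that. Promoters so near the optimum may kill or arrest most transformants, leaving those whose spacers hold transcription back. His recommended bases could therefore be brakes. Modest translation is no assurance, since the damage may come from making the RNA. The evidence for this comes from a single E. coli setup, so he must measure it in P. putida.

The essential addition is a pair of control libraries, one with suboptimal spacing, such as 15 bp, and one with the random segment but no boxes. He should assemble all three in replicate and electroporate equal DNA amounts into the same cell preparation. Dividing his library's colony count by each control's estimates the surviving fraction, and a drop outside replicate variation suggests selection.

He should then read several dozen inserts from each library. A motif of k specified bases at a set position is expected at 1/4^k, or one in sixteen for two bases, and the boxless control shows whether synthesis altered that expectation. His bright and dim groups cannot serve as controls for each other, because both had to survive.

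Next, he should rebuild at a different translation strength, carrying over his best promoter as a standard. Finding stronger promoters only at the weaker setting would identify protein burden, whereas an unmoved ceiling would not prove a real limit. Before recommending any enriched motif, he should fix it in an otherwise random library and see whether activity rises or falls.

If yield and composition agree with the controls, ordinary sampling statistics will do. If they do not, the draft should say "strongest recoverable in this construct" and treat that as a lower bound. Keeping transcription repressed until the assay, moving to single copy or switching to an unrelated reporter might widen the range, but these untested options earn trust only by bringing yield and composition close to the controls.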